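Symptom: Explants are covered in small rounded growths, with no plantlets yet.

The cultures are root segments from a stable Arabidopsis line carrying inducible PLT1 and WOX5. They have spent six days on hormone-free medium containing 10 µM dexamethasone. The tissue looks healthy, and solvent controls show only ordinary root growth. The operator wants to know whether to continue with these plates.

A quick diagnosis of arrested development would send usable cultures to the autoclave. That diagnosis belongs to stable PLT1/WOX5 tomato lines, where dexamethasone throughout the medium yields masses of globular structures that never form cotyledons. Tomato leaves are therefore induced locally, using an alginate bead loaded at 10 µM. These explants are Arabidopsis roots, which do regenerate with the inducer in the medium, and six days is too early to expect plantlets.

Continue with either of the usual schedules. You can leave the roots on 10 µM dexamethasone continuously, or end the pulse at five to seven days by transferring them to the same medium without inducer. If you prefer the pulse, transfer them today or tomorrow. There is no reason to prepare beads.

Keep the solvent controls on the same transfer schedule, and photograph marked segments weekly so that you can follow individual growths. Record the final outcome as plants recovered per explant, since early swellings show only that the tissue has responded.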